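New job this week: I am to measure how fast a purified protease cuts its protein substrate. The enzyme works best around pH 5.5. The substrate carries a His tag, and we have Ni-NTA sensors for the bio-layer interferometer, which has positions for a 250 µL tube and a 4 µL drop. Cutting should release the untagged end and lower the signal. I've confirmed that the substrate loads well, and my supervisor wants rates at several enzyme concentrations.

The usual choice would be tubes throughout, to avoid evaporation and vessel changes, but acid weakens the tag's hold. A few percent of the substrate would wash away each minute, and I would count that as cleavage. In a drop, net loss essentially stops, probably because escaped protein stays close enough to rebind. Cut fragments have no tag, so they still leave.

What I need, then, is to finish washing and do the digestion in drops. Using one buffer and 2200 rpm, I'll take a 30-second tube baseline and load to saturation in a drop, trying 14 µM for 60 seconds. Next comes a 60-second tube wash, whose decline I won't wait out. A 30-second wash in a fresh drop should level the trace and get the transfer shift over with. Then I'll replace it with 4 µL of protease.

My rate is −Δsignal/Δtime over roughly 2 to 10 seconds, minus any drop blank. Only short runs support this, so I'll verify flat traces with buffer and inactive enzyme, and keep drops under five minutes.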